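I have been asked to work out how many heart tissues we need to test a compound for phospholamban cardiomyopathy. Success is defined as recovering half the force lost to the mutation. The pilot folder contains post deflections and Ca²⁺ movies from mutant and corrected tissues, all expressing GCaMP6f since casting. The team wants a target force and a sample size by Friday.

Normally I would halve the pilot gap and power for that, but GCaMP6f may already have closed much of it. Sustained Ca²⁺ buffering can strengthen mutants and slightly weaken controls, distorting both my target and my sample size.

Our lines may behave differently, so I will request untransduced, empty-vector and sensor tissues of both genotypes and compare their gaps. Using untransduced means, my target is mutant + 0.5 × (control − mutant). I will use that arm's variance for the power calculation and test the compound sensor-free. Friday's numbers must be marked provisional.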